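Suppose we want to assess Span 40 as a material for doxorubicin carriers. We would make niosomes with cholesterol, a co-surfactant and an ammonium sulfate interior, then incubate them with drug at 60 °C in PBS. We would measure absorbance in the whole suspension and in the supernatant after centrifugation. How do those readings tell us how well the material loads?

Start with what the centrifuge separates.

1. Let T be total drug concentration and S the supernatant concentration. Assuming complete sedimentation and negligible pellet volume, T = S + I + B + P, where I, B and P are interior, bound and precipitated drug per volume of suspension.
2. Measured percent entrapment is therefore E = 100 × (1 − S/T) = 100 × (I + B + P)/T. The assay cannot separate those three terms.
3. Ammonium sulfate keeps the core acidic, trapping incoming doxorubicin in its charged form. Thus I depends on the gradient surviving.
4. Assume that heat makes the membrane leak. The gradient then decays, reducing I and E. This assumed step is the likely explanation for a known effect: in unextruded 45:45:10 Span 60/cholesterol/Solutol HS-15 vesicles, 60 °C roughly halves E in pH 9 Tris and lowers it slightly in PBS.
5. E can also rise without I rising. For those vesicles at room temperature, Tris gives about twice the PBS value, but about a third of the drug appears entrapped without a gradient. B or P could explain much of the advantage.

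Hot PBS alone could therefore undersell Span 40, though a different surfactant calls for a check. Exchange portions into PBS and into 0.1 M Tris, pH 9.0. Mix nine volumes with one of 1 mg/mL doxorubicin in saline, and hold for an hour at room temperature or 60 °C. Include no-gradient vesicles and vesicle-free drug.

Before and after loading, reserve suspension and pellet a sample at 4 °C. Obtain T and S at 482 nm against matched standards, after equal dilution in 1:1 isopropanol and Tris. A control matching the gradient vesicles, or a decline in T, suggests binding, precipitation or degradation.

Take room-temperature Tris as the starting condition, and judge Span 40 on this controlled comparison.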